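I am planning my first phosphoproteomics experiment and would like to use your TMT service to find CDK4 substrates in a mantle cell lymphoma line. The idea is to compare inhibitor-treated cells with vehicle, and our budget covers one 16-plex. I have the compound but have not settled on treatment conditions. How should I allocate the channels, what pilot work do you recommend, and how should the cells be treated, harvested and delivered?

I would use short treatments, since direct substrates lose phosphate early, whereas G1 arrest later changes thousands of sites indirectly. Run four conditions with four independent cultures each:

- Vehicle for 2 hours
- Your inhibitor for 30 minutes
- Your inhibitor for 2 hours
- A structurally different CDK4/6 inhibitor for 2 hours, to flag off-target effects

One plex needs no bridge channel.

First, confirm that the line expresses RB and check CDK6, which most inhibitors also hit. Test 10 nM to 3 µM, then 15 minutes to 6 hours, blotting for phospho-RB (Ser780 or Ser807/811) and total RB. Choose the lowest dose giving near-maximal loss, and shift the times if needed, keeping the EdU profile unchanged. Check your compound's profile across the CDK family too, since micromolar doses may reach CDK1, CDK2 or CDK9, which also phosphorylate Ser/Thr-Pro sites.

Treat log-phase cells at about 0.5 million/mL with matched DMSO (0.1% or less), without changing the medium. Aim for 20 million cells per sample, yielding roughly 1 mg protein. Harvest one replicate of every condition together: spin cold, wash twice quickly in ice-cold PBS with phosphatase inhibitors, and snap-freeze the drained pellets. Blot an aliquot of each before sending them on dry ice with a sample sheet, and confirm input requirements with us beforehand.

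Request total proteome measurement too, to correct for abundance changes. Your best candidates will be Ser/Thr-Pro sites that fall early and respond to both drugs.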